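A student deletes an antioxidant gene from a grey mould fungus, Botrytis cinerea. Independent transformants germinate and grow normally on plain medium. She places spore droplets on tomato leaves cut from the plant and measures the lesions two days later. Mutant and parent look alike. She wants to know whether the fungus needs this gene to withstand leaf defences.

**1. Can she call the gene dispensable?**

She can do so only for this assay. Detoxification mutants can look nearly normal on detached tomato while struggling on attached leaves of other plants. The evidence is narrow, and comparing attached with detached tomato would help her check whether cutting the leaf matters.

**2. Which experiment should follow?**

She should infect tomato and attached bean, Nicotiana benthamiana and Arabidopsis in parallel with ungerminated conidia, since no single host exposes every defect. At 48–60 hours she records lesion frequency and area beyond the droplet, scaled to the parent's mean for each host and run. She fits strain, host and strain × host, accounting for run and plant. A supported interaction calls for separate results by host.

**3. How could she connect a defect to the oxidative burst?**

She compares normal Arabidopsis with a line impaired in RBOHD activation. Because the parent also gains slightly, she divides the mutant/parent ratio on impaired plants by that on normal plants. A confidence interval above one supports preferential rescue, which will probably be partial.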